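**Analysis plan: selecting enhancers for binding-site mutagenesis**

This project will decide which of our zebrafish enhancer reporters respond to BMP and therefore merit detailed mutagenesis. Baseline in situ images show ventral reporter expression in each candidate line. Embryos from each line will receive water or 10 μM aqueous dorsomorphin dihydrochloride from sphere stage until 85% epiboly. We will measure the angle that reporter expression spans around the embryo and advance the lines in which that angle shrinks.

**Eligibility.** The primary analysis will include only embryos dechorionated before exposure, including water controls. Intact embryos are reported to respond far less to this regimen, so simply dosing collected eggs could make us discard responsive enhancers. More replicates would not remove that bias.

**Preparation.** Chorions will be digested at roughly 3 hours with 0.5 mg/mL pronase, ending at the first collapse. After three E3 washes, embryos will remain submerged in thinly agarose-coated dishes. Removal and dosing times will be recorded.

**Validation.** Treated siblings must show moderate dorsalization, with aldh1a2 spreading ventrally and the ventral cyp26a1 domain missing. Marginal and anterior cyp26a1 will be disregarded. Failing clutches will be classed as uninformative and repeated, with removal records reviewed before any dose increase.

**Estimation.** Angles will be measured blind. Lines will be ranked by their treated-minus-control difference, averaged across validated clutches.

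**Uncertainty.** Support for the chorion effect is qualitative and comes from one laboratory. We will check it by dividing a clutch four ways, crossing chorion status with drug or water.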